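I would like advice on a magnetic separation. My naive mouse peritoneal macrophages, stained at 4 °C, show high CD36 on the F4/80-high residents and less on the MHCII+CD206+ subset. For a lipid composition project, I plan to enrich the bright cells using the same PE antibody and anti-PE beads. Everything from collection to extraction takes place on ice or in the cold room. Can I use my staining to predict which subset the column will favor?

You can, and it should favor the residents. Such staining becomes unreliable as a forecast of fatty acid uptake at 37 °C, when MHCII-high cells quickly gain surface CD36 and the initially dim subset takes up more. Your cells remain chilled, and bead capture depends on the very antibody signal you have already measured.

1. Filter and count the cells, apply Fc block, and save an input sample.
2. Label with CD36-PE under your existing conditions, then wash.
3. Add anti-PE beads as the supplier directs. Titrate on a small aliquot first, because generous labeling also retains dim cells.
4. Load the column, wash with cold buffer, remove it from the magnet, and elute.
5. Stain samples of input, flow-through and eluate for viability, F4/80, MHCII and CD206.
6. Calculate purity as live residents divided by all live eluted cells, and recovery as residents eluted divided by residents loaded.

Expect some carryover wherever the CD36 distributions overlap. Once purity meets your needs, proceed to extraction.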